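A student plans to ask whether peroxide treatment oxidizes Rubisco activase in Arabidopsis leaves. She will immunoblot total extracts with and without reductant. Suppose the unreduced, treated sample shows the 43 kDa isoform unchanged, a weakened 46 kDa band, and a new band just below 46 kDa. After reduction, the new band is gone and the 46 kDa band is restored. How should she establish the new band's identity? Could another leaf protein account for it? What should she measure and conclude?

Question 1. How should she establish the new band's identity?

Compare its position with the reduced larger isoform in aliquots of the same extract. She should extract without reductant, divide the sample, and add 2-mercaptoethanol to 2.1 M in one tube and a matching volume of water to the other. She then runs both with empty lanes between them, includes untreated leaves prepared in the same way, and blots and probes as usual. The larger activase isoform has a real disulfide form that runs slightly faster than its reduced form, is favored by oxidant, and collapses into the reduced band when reductant is added. Her supposed band has all three properties.

Question 2. Could another leaf protein account for it?

The familiar false lead on these blots lies near 50 kDa, on the Rubisco large subunit (RbcL). Signal there strengthens when reductant is omitted, probably through nonspecific antibody binding. Such a band is provisionally treated as background, and it counts as a form of activase only if an unreduced knockout lacks it and activase is independently identified in it.

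Her band runs below 46 kDa, however, and the activase isoforms resolve from RbcL. Whether signal at the RbcL position comes from background or from a complex, it cannot explain a faster band that returns to the 46 kDa position on reduction. She needs neither a knockout nor an unrelated antibody to interpret this shift.

Question 3. What should she measure and conclude?

In each unreduced lane, she should draw separate boxes around the faster band and the remaining 46 kDa band, and subtract local background from each. The oxidized fraction is the faster signal divided by the sum of the two. The 43 kDa band stays out of the calculation because it is a different isoform. If the fraction is consistently higher in treated plants than in untreated ones, she should conclude that peroxide promotes the disulfide form of the larger isoform.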